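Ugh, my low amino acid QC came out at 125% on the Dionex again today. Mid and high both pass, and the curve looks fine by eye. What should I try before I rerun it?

Try reprocessing with 1/x or 1/x² weighting, without forcing zero. A curve can look fine while the top standards pull the low end off. Check the lowest standards' back-calculated values: if they're also high and refitting fixes them, you've found it. If response flattens at the top, narrow the range or use a quadratic.

If those standards read correctly, inspect the low QC's integration, then inject a blank after the high standard, followed by your diluent. Shrinking peaks suggest carryover, so refresh the needle wash and add a rinse. Persistent peaks, especially serine and glycine, suggest contamination, so replace the water and vials. If only arginine is high and you use anion exchange with amperometric detection, try polypropylene vials, since unwashed glass can add a coeluting peak that grows during storage.

If both injections are clean, run a fresh low QC beside the old one, pipetting at least 20 µL from an intermediate dilution. If both read high, remake the low standards.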